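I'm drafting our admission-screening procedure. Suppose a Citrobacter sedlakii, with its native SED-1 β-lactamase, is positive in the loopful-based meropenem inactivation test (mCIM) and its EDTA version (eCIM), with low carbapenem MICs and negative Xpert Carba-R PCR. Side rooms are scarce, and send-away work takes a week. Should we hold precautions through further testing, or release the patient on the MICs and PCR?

These assays use very different numbers of living cells. A large population can make a poor enzyme look powerful, and injuring that population can pass for inhibiting the enzyme. So SED-1, a serine enzyme, probably can drain the disk, while EDTA plus meropenem may suppress the cells. Reporting a metallo-β-lactamase now could be wrong.

Yet a plausible artefact doesn't prove absence. Producers of the metallo-enzyme IMP-27 can have low MICs, even to ceftazidime-avibactam, and this PCR misses it. I could be releasing a real carrier.

I'll specify holding precautions and reporting the class as unconfirmed. We'll repeat the mCIM with imipenem and imipenem-relebactam disks, including serine and metallo-enzyme controls. If relebactam restores the isolate's zone and leaves the metallo-enzyme control unchanged, that favours a serine enzyme. Anything ambiguous goes for sequencing before precautions end.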